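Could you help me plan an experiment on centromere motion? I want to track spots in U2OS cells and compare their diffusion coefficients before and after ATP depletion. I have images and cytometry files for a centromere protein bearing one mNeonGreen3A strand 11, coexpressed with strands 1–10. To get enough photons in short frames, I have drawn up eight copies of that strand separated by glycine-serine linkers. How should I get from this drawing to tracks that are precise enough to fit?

Change the repeated unit before ordering it. Your localization precision depends on photon counts, and native mNeonGreen3A strands add up poorly. Expect four to be only slightly brighter than one, even with linkers and plentiful partner. At eight copies, redesign can make close to an order of magnitude of difference.

First, model the array alone and compare its hydrophobic contacts with the residues needed in the complete barrel. The two terminal methionines are predicted to help repeats cling together, while they and the preceding aspartate do little for the fold. This mechanism is plausible but unproven.

Second, and most importantly, delete those three residues from every copy. To the remaining 13, add either one or two terminal aspartates, which may keep neighbors apart. Try both designs with and without a phenylalanine-to-tyrosine change at position 12. Retain five-residue linkers.

Third, build four-copy and eight-copy arrays on H2B, as they need a folded partner to be bright. Successive BglII/BamHI ligations will double the repeats if your supplier cannot make them.

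Fourth, screen those arrays against native arrays of equal length. Some edits may not help, and single tags will not tell you which. Put a reference fluorophore on the tag transcript and a different marker with strands 1–10. Use four parts large-fragment plasmid to one part tag plasmid, holding total DNA fixed.

Fifth, gate on that marker and calculate B, the median split-to-reference ratio. Include single copies to obtain the gain, B(n)/B(1), and intact protein to expose gains inflated by a poor single tag.

Finally, confirm that emission is unchanged, transfer the best array to your protein, and inspect high expressers. Eight-copy arrays can still aggregate, and you could mistake aggregates for centromeres. Fall back to four copies if necessary. Then measure localization error in fixed cells, choose your frame time, and include that error in the diffusion fits.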